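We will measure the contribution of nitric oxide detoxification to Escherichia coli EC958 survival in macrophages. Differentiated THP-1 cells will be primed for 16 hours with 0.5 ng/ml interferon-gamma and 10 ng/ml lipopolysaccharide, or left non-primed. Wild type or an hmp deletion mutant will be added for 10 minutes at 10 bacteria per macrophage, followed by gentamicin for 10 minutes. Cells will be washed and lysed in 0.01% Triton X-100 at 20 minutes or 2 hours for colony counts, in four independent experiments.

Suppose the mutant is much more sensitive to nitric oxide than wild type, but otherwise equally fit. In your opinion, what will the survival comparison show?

Losing Hmp can only cost the bacteria if the macrophages make enough nitric oxide, and that is the weak point of this design. Unlike mouse macrophages, human THP-1 cells generally express little inducible NO synthase and produce very little NO, even after interferon-gamma and lipopolysaccharide. Priming may enhance other killing mechanisms, but an otherwise equally fit mutant will withstand those as well as the wild type. The short infection compounds the problem, because the 20-minute count mainly reflects uptake, and NO at modest levels chiefly slows growth, which has little time to show by 2 hours.

I would measure nitrite in the primed cultures and use an NO-producing host, such as primed mouse macrophages, with later time points and an NO synthase inhibitor control.

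As designed, I expect the mutant and wild type to survive about equally at both times, with or without priming. That result would reflect a weak NO challenge, and would not show that detoxification is unimportant during infection.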